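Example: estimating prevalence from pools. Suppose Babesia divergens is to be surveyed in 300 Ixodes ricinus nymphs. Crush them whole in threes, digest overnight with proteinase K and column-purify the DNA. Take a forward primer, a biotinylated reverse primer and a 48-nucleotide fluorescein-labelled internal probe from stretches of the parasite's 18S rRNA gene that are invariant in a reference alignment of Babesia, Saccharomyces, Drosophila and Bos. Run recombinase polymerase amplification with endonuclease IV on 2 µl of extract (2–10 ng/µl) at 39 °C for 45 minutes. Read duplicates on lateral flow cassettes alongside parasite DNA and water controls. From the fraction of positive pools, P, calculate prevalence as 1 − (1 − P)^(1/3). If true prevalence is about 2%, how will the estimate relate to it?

At 2% prevalence, a pool of three has a probability of 1 − 0.98³, or about 5.9%, of containing an infected nymph. About six of the 100 pools should therefore be positive, and the formula would recover roughly 2%, provided that a positive result means Babesia is present.

The difficulty lies in how the oligonucleotides were chosen. Stretches of 18S that are invariant across an apicomplexan, a yeast, an insect and a mammal are essentially universal eukaryotic sequences. Ixodes almost certainly carries them too, although it was absent from the alignment. Whole nymphs yield overwhelmingly tick DNA, and 4 to 20 ng represents roughly thousands of tick genomes, each with many ribosomal repeats. Every reaction thus receives abundant amplifiable template.

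To avoid false positives, the tick sequence would have to differ enough to block amplification or probe cleavage almost completely. Few or no mismatches are expected, and recombinase polymerase amplification tolerates several. The equally conserved probe will bind the tick amplicon, be cut by endonuclease IV and be extended into the fluorescein- and biotin-labelled product that the cassette detects. The controls will not expose this, since parasite DNA will be positive and water negative, while duplicates will agree.

Essentially every pool will therefore be positive, driving the estimate to 100% regardless of the true 2%. Even one failed pool would leave an estimate of about 78%, reflecting technical failure alone. The primers and probe need redesigning against regions conserved within B. divergens but substantially different in ticks, their hosts and related Babesia species. The new assay should give negative results with uninfected tick extract and detect small amounts of parasite DNA spiked into that extract, with field positives confirmed by sequencing. Only then will the pooling formula estimate parasite prevalence.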